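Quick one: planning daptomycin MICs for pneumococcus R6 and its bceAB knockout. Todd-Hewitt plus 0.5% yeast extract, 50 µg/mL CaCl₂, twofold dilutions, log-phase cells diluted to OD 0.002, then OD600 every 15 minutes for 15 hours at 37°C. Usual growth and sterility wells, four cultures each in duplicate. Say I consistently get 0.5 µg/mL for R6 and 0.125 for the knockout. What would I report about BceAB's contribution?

My first question is whether the knockout could look sensitive simply by growing poorly. Going from OD 0.002 to obvious turbidity takes about seven doublings, roughly four to five hours. It would have to grow about three times slower to miss a 15-hour window, which is unlikely for loss of this transporter and would be obvious in the drug-free wells. Pneumococcal autolysis could lower the final OD, but the full curves let me score growth before that happens.

Then I check the calcium, which daptomycin needs. Anhydrous CaCl₂ at 50 µg/mL adds about 18 µg/mL Ca²⁺ to whatever the broth contains, whereas standard testing uses 50 µg/mL of the ion. That may raise both MICs. The shifts needn't be identical, but the strains share the medium, so a consistent two-dilution gap still reflects a strain difference.

I would report that deleting bceAB lowers the daptomycin MIC fourfold, from 0.5 to 0.125 µg/mL, indicating that BceAB contributes to R6's intrinsic protection under these conditions. I'd state the broth and calcium salt, show the drug-free curves, and avoid treating the values as clinical MICs. Complementation would secure the attribution, and the shift alone doesn't show that BceAB transports daptomycin.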